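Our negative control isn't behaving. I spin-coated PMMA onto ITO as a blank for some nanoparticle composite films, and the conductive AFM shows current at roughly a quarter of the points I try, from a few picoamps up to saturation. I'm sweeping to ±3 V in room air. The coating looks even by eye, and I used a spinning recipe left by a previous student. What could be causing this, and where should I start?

My best bet is that the film is too thin or has pinholes, neither of which shows by eye. Start by scratching it with a razor and measuring the step in tapping mode, then image an untouched area. Below about 20 nm, thin spots and ITO spikes can easily leak or break down at 3 V. An intact 100 nm film should read at the noise floor.

If it is thin or pitted, try 3 to 4% 495K PMMA in anisole, passed through a 0.2 µm PTFE filter. Spin at 3000 rpm for 45 seconds, bake at 180 °C for two minutes, and recheck the thickness. Sonicate the ITO in acetone and isopropanol and give it ten minutes of UV ozone beforehand, since dirt seeds holes.

The other likely cause is the tip punching through, especially if the film is underbaked. Use a soft lever at 5 to 10 nN, map a fresh area at 0.2 V, then sweep and reimage. Current at existing pits means pinholes, new dents with force-dependent current mean penetration, and a sudden, lasting jump during a sweep means breakdown.

If leaks persist, go thicker or buy smoother ITO. Keep the blank matched to your composites in thickness and baking, and check those too, because the same defects could pass for nanoparticle conduction.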